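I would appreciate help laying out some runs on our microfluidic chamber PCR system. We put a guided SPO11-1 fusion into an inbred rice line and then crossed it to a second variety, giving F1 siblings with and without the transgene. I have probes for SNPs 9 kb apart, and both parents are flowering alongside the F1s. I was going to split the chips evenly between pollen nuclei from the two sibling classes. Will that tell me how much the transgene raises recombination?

Over short intervals, pollen typing can produce about as many false recombinants as real ones. Those errors inflate both sibling classes and squeeze their ratio toward one.

Divide the chips three ways, giving the third share to a mixture of pollen from the two parents. Prepare and run everything together, using only probes that separate alleles cleanly. Any recombinant in the mixture is an artifact.

For each sample, divide recombinant calls by genotyped nuclei. Calculate (carrier − mixture)/(noncarrier − mixture), include uncertainty from all three counts and show the uncorrected ratio too. If noncarriers are indistinguishable from the mixture, you cannot estimate a reliable fold change.

Before spending chips, verify that your fusion contains genomic SPO11-1, stays intact in anthers and restores fertility to spo11-1 null plants while dCas9 alone does not. An intronless version can fail that test and should not be expected to add crossovers.

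This approach has not worked consistently across labs. Check your baseline in F2 plants and retest any gain in heterozygous offspring.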